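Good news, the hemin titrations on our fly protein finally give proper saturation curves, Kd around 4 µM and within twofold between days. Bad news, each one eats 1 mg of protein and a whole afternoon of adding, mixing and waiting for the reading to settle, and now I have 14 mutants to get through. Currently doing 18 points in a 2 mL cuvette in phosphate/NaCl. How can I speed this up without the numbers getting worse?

Switch to a plate, with one hemin concentration per well, so everything equilibrates together.

1. Use 12 points spanning 0 to about 40 µM hemin, at 100 µL in half-area, low-binding plates. At your current protein concentration, duplicates need roughly 1.2 mg, so aim for 2 to 4 µM protein and 50 µL in 384-well plates if the signal allows.

2. Keep your buffer, use fresh hemin and include matching protein-free wells for subtraction.

3. Incubate in the dark, reading at 30 and 60 minutes to confirm equilibrium.

4. Fit with the quadratic binding equation. Validate with wild type first, then include it on every plate.

Without a reader, preincubate separate tubes and use a 100 µL microcuvette. Repeat interesting mutants independently, treating shifts under twofold as noise.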